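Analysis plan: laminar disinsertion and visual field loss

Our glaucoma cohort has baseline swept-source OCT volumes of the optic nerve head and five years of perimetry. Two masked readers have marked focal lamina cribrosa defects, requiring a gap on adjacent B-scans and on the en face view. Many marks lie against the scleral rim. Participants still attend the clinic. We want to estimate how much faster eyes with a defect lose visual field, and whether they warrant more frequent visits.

Defect status will be verified before progression is modeled. Conventional OCT records only light matching the polarization of its reference beam. Birefringent sclera alters that polarization and can leave a dark band across an intact insertion. Because the band can recur on adjacent slices and en face, both readers could agree on a false defect, distorting the estimated association.

1. We will tabulate marginal gaps and central holes separately. The artifact has not been shown to imitate the latter.
2. We will establish whether the baseline scanner had polarization-diversity detection, which swept-source operation does not guarantee. If it did not, eyes with marginal gaps will receive a dense volume scan on one that does.
3. With reference powers balanced, the complex channel signals will yield a conventional-like image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|².
4. Where shadows hide the lamina, both will be converted using μ = ln(1 + I/S)/(2Δ), with I the linear pixel intensity, S the summed intensity below, and Δ the axial spacing. This leaves birefringence artifacts in place.
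5. Readers will first recover the baseline gap in the conventional-like image, so that a mismatched slice cannot pass for a vanished gap.
6. The deciding comparison will be that same slice in the polarization-independent image, confirmed on paired en face views. Gaps that fill will be relabeled as artifacts. Unshadowed gaps that persist will remain defects.
7. We will then compare field slopes using the revised labels.

Gaps that cannot be reimaged will be reported as "suspected defect, birefringence artifact not excluded," with the device named. We will refit the model while relabeling increasing numbers of them, and state when the advice on visits changes. We expect most defects to hold, but the artifact's frequency is too poorly known to justify a correction factor.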